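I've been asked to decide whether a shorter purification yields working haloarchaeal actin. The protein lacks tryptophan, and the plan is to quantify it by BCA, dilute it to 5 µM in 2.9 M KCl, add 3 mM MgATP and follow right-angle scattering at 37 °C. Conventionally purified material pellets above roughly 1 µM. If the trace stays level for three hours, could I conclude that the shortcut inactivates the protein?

The obvious concern, misjudging the concentration of a tryptophan-free protein by A280, doesn't apply because I'm using BCA.

What bothers me is condemning something because one consequence of its activity fails to appear. If that consequence has requirements of its own, healthy samples fail along with broken ones. I remember that certain fungal mutants fuse normally in mating yet look fusion-defective by colony counts, probably because the fused cells then stall or die.

My filaments could likewise form and never become strong scatterers. I would then abandon a good purification, having held it to a different test from the one that the conventional material passes.

So I couldn't draw that conclusion. Even when it pellets with ATP, this actin can leave scattering at baseline unless there is a crowding agent, which probably bundles the filaments. I'll test both preparations with and without 17.6% PEG 8000, including ADP and protein-free tubes and watching for KCl crystals. Then I'll read three-hour endpoints in PEG across 0.2–5 µM. Working protein should give a breakpoint near 1 µM. Before blaming the shortcut, I'll also require poor assembly in a PEG-free spin at 436,000 × g for 30 minutes.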